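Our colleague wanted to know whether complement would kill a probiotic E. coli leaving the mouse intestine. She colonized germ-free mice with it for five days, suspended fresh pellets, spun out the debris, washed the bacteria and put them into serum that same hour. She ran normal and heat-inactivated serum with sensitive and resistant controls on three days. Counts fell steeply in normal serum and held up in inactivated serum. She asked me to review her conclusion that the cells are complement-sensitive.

A serum result can mislead when cells grown in rich broth stand in for cells living in the gut. E. coli that dies after growth in LB can multiply in serum after growth in glucose minimal medium, so a broth-only result calls for further testing. Here, however, the bacteria went from pellet to serum without being cultured. They were the very population she wanted to understand, and no laboratory medium had a chance to reset them. The ordinary analysis applies, and I would go through it as follows.

1. Confirm the inoculum from the time-zero plates. A suspension of about 10⁶ CFU/mL in PBS with calcium and magnesium, mixed one part to nine with serum, should start near 10⁵ CFU/mL.
2. Check that normal and heated serum came from one pool, so that donor differences cannot explain the contrast.
3. Confirm that the sensitive control died and the resistant control survived in each run.
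4. Calculate F = CFU(t)/CFU(0) at one and three hours for every tube. Values below one mean killing, values near one mean persistence, and larger values mean replication. Report empty plates as below the detection limit.
5. Estimate complement's contribution as log₁₀(F in inactivated serum/F in normal serum). If the normal-serum count was below detection, give this as a lower bound.
6. Show all three days, and base the conclusion on the highest survival in normal serum.

Growing colonies on rich agar afterward causes no difficulty, because the serum exposure is already over by then.

Provided those routine checks pass, her conclusion stands, and she needs no additional culture conditions to support it. The report should say that gut-derived cells from singly colonized mice were killed by complement in this serum pool. It should also note that these mice had no competing microbiota and that the assay alone does not establish safety in people.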